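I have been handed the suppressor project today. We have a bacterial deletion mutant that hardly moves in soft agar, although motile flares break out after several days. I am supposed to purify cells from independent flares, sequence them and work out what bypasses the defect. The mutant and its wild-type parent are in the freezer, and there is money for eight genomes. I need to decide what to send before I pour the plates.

My instinct is to credit the most frequently mutated gene. But these plates reward faster spreading even in normal cells, so a gene hit in every flare could just reflect the assay. I need wild type put through identical plates, timing and picking.

I'll sequence both unselected parents, four independent escapers and two independent wild-type edge isolates. After subtracting parental variants, I'll set aside genes hit in both backgrounds as probable assay adaptations. Then I'll group the mutant-specific changes by pathway, since suppressors may scatter across related genes. They remain candidates until I rebuild them.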